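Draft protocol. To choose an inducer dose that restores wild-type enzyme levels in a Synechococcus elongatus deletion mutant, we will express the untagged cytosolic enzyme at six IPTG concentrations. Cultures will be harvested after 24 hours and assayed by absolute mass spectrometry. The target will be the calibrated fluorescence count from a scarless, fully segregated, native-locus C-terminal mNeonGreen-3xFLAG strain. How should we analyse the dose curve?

Comments. Your definition of normal comes from a reference that has itself been engineered. An addition to a molecule can change its steady level, and anything matched to that reference then reproduces the change.

Here the reference is the fusion strain. In S. elongatus, this tag usually costs about half the protein, on the little evidence available. You would probably choose too low a dose, and could mistake underexpression for failed complementation. Correct the target before using the curve.

1. Provisionally double the fluorescent count, so that 10,000 copies gives a target of 20,000.
2. Include about four matched cultures each of tagged and wild-type cells in the mass spectrometry run.
3. Obtain their ratio from shared native peptides, normalized to the bulk proteome.
4. Divide the count by that ratio, confirm it against the absolute wild-type reading, and interpolate the dose at the corrected target.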